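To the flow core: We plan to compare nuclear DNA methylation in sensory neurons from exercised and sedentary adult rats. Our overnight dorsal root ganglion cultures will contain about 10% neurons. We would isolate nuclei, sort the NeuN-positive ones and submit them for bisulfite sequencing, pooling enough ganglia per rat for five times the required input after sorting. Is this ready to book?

Yield is the usual concern, but your fivefold margin covers it.

You are purifying large cells because small ones outnumber them. That can be wasted effort when each large cell supplies far more signal. In cultures like yours, non-neuronal cells can add very little to oxygen consumption or acidification, probably because the neurons are so much bigger. For those assays, sister wells with the neurons washed out can show whether purification is needed.

However, the minority can dominate only if it contributes more per cell. A diploid nucleus holds two genome copies however much cytoplasm surrounds it, so about nine tenths of your unsorted nuclear DNA really would be non-neuronal. Book the sort as planned, gating on single NeuN-positive nuclei.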